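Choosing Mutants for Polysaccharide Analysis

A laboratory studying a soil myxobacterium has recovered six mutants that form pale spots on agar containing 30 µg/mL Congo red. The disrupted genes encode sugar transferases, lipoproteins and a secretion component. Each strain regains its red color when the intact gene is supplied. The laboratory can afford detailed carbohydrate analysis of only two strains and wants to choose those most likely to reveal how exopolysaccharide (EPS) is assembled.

Choosing the two palest strains could spend the budget on mutants with normal EPS. Congo red can inhibit envelope mutants at ordinary staining concentrations, and sparse growth binds little dye. Lipoprotein and secretion mutants deserve particular attention. Because complementation repairs dye resistance too, it cannot qualify a strain for the shortlist. Selection should rest chiefly on survival counts and independent stains.

Begin by spotting the parent, each mutant, its complemented derivative and a known EPS-deficient strain on plain and dyed agar. Assess the amount of growth before considering color.

Next, spread tenfold dilutions on 1.5% agar with and without Congo red, using three replicates. Include strains whose spots look healthy, since crowding conceals losses. From the colony-forming units (CFU), calculate:

Plating efficiency = CFU/mL with dye ÷ CFU/mL without dye

Fold sensitivity = parent efficiency ÷ mutant efficiency

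Examine EPS on two further sets of 0.5% agar plates, one with 50 µg/mL calcofluor white and one with 20 µg/mL trypan blue. Five days at 33°C is a starting point for Myxococcus xanthus. Accept the comparison only when growth is similar and the deficient control stains weakly, reducing any dye concentration that proves inhibitory.

Give priority to mutants that grow well yet stain weakly with both alternatives. They remain candidates even if they are also sensitive to Congo red, as the defects can coexist. Classify those with poor survival and normal alternative staining as dye sensitive, with no detectable EPS defect. Follow up sensitive strains with several antibiotics: increased susceptibility to vancomycin and rifampin, but not ampicillin, points toward outer membrane leakage.

Evidence for this source of error is too limited to predict how many candidates will drop out, so test each one. Keep the rejected stocks, because qualitative stains can overlook small EPS differences.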